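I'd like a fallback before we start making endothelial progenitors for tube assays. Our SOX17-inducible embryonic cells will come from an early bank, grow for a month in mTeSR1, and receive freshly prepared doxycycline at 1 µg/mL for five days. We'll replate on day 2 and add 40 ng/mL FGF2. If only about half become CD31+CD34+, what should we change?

Most people would suspect weak induction, but your doxycycline is fresh and twice the recommended minimum.

I'd look at the long stretch that counts as mere preparation. Cells can leave an apparently harmless environment looking healthy, yet respond differently to the next one. Pseudomonas bacteria survive handling in saline buffer, but for unknown reasons many then fail to grow on a selective agar that they normally tolerate.

Your month of expansion is that earlier environment. It could hold conversion down while you spend cells and reagents chasing doses.

Change the maintenance medium to albumin-free E8 for about three passages, then repeat your induction unchanged. E8-adapted cells can reach about 90% double-positive, compared with roughly 50–65% otherwise. This is established for only one line, and albumin is just a candidate explanation. Keep an mTeSR1 culture as a control, and stain both on the same day to see whether your line benefits.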